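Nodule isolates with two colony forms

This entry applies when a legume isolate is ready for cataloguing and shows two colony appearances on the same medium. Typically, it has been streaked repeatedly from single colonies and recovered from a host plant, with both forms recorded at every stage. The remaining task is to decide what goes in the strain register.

Treat the isolate as mixed until you have dispersed it and tested its descendants.

1. Vortex one colony in buffer with sodium deoxycholate for five minutes at maximum speed, because associated bacteria can remain together through streaking and nodulation.
2. Compare dilute concentrations with a detergent-free control and choose one preserving both forms, since killing either imitates purification.
3. Incubate dilution plates for at least a week to catch slow growers.
4. Replate and fingerprint several colonies per form. Register true-breeding, genetically distinct lines separately, because they are different strains.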